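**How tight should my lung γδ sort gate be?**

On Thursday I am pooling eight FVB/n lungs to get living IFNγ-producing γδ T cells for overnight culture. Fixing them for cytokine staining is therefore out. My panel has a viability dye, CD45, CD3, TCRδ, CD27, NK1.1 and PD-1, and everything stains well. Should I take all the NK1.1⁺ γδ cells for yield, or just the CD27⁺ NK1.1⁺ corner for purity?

**Best answer:** Take the whole CD27⁺ γδ population and remove NK1.1 from the sort logic. Both of your options assume the C57BL/6J pattern, in which NK1.1 accompanies IFNγ bias. FVB/n mice show the opposite association, with NK1.1 highest on the CD27⁻, IL-17-biased side, notably on Vγ6⁺ cells. Those are the biggest γδ subset in lung, so your first option would probably give you mostly IL-17-biased cells. Your second throws away rare cells for no established gain and could concentrate stray Vγ6⁺ cells.

Gate viable singlets, then CD45⁺ CD3⁺ TCRδ⁺ lymphocytes, and draw the CD27 cutoff from a tube containing everything except anti-CD27. Save the negatives for comparison. Budget for around 40,000 γδ cells from your pool, with only a minority being CD27⁺.

Check that few collected cells are CD3-bright and PD-1-high. Since the strain data are sparse and CD27 does not guarantee purity, give spare cells from each tube three hours of PMA, ionomycin and brefeldin A, then stain for IFNγ and IL-17A.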